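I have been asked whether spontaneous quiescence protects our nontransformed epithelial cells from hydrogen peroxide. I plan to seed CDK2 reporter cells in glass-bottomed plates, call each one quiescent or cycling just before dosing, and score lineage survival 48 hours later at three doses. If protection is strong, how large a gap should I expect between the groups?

My labels are assigned once, but the cells have two days in which to change. Whenever one average covers members that behave differently, an effect belonging to some is watered down by the rest. A kinase can transform the few protein complexes it binds, yet a measurement of all the complexes shows nothing.

My mixture would be the cycling group. In these cells, stress sends anything from a sixth to nine-tenths of cycling cells into quiescence, and those survive better than cells that carry on. If 80% convert and gain full protection, a true gap of 50 points will look like 10. I should expect an understatement, and I might wrongly dismiss protection.

So labels fixed before dosing cannot settle this. I will read CDK2 activity every 12 minutes, from a day before dosing until 48 hours after, daughters included. I will plot survival separately for already quiescent, converting and persistently cycling lineages. Since a cell must live long enough to convert, I will also classify the living cells after most conversions and compare only later deaths. Finally, I will give peroxide and vehicle to wild-type cells and p21 knockouts, which lack spontaneous quiescence. Protection predicts extra knockout deaths under stress.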